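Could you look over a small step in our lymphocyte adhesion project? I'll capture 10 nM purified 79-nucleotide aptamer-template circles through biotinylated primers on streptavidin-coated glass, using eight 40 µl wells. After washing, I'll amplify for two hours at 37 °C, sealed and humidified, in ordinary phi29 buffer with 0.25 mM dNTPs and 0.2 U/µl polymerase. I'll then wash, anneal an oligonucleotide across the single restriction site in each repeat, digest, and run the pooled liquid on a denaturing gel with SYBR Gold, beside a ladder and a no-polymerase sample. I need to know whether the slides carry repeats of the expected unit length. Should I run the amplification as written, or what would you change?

We offer each well 0.4 pmol of circles, against 40 nmol of nucleotides if the 0.25 mM refers to each dNTP. At roughly 2,000 nucleotides a minute, phi29 could add about 240,000 bases per circle in two hours. Complete capture and priming would therefore exhaust the nucleotides in about an hour, whereas a more plausible 10% would consume about a quarter. Our eight units of enzyme are on the order of a picomole, enough for the bound templates.

Exhaustion could let the exonuclease start trimming products, but by then we would have micrograms of DNA per well in very long strands, attacked only from their free ends. The remaining time should leave plenty of intact repeats. At the other extreme, just 1% productive capture gives around 300 ng per well. Pooling eight wells puts us so far above the nanogram sensitivity of SYBR Gold that we can tolerate slow surface synthesis and load only a fraction.

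The polymerase might also switch templates and make some double-stranded product, which would not accept our oligonucleotide. That should be a minority at two hours, and those duplexes already contain a cleavable site with the same spacing. Likewise, abundant repeats could outnumber the oligonucleotide or be incompletely cut, but we would then see 79, 158 and 237 nucleotides, which still reveals the unit length.

Could the input masquerade as product? The cutting oligonucleotide has the same sense as the circle, so it should not direct cleavage of it, and any released circles would also appear in our no-polymerase lane. Washing before digestion means that the signal comes from material retained on the glass.

Let's run the amplification as written. I am confident it can answer the question, and we should expect a polymerase-dependent band near 79 nucleotides, possibly with multiples above it.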